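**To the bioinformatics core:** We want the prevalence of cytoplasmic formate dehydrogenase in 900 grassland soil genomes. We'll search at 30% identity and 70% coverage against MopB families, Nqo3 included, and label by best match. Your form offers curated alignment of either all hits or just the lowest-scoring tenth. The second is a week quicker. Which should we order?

**Reply:** Reviewing only weak matches assumes that wrong labels come with low scores. That fails when an enzyme and its inactive relative share an architecture and the decisive difference is one residue, which costs almost nothing in score. Many soil bacteria carry the complex I subunit Nqo3, which can match formate dehydrogenase convincingly despite lacking its metal ligand. Such hits would escape review and raise your prevalence.

Please order alignment of all hits, since your Nqo3 references won't prevent this. Send nucleotide sequences so that we can translate through selenocysteine codons. We'll find the metal-ligand column from a known structure, retain only sequences with cysteine or selenocysteine there, and compare the calls with a tree and flanking genes. You'll receive the fraction of hits excluded and the prevalence by genome, both with and without sequences too short or ambiguous to call.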